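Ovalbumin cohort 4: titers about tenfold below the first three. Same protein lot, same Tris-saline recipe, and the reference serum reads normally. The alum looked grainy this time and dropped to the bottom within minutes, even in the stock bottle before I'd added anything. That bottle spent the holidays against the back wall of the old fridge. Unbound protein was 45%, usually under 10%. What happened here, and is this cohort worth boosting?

Your alum almost certainly froze against the fridge wall. Freezing irreversibly clumps the gel, which explains the graininess, fast settling, poor binding and lower titers. Discard the bottle.

The cohort is worth boosting if you just need antibody or immune mice, since they are primed and should respond well. Give the usual dose on new alum, after confirming that unbound protein is back under 10%, and bleed 10 to 14 days later. If they must be comparable with cohorts 1 to 3, start again, because a boost won't undo the different priming.

Keep the replacement on a middle shelf at 2 to 8 °C beside a min/max thermometer, and check whether anyone else has used the old bottle since the holidays.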